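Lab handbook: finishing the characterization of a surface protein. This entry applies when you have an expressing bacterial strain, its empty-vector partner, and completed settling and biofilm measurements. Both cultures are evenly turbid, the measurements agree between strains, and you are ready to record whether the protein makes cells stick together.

Neither measurement pressed the cells together, so cohesion after packing remains untested.

1. Match cultures at OD600 0.5, so pellets are comparable.
2. Spin 5 mL at 3,200 × g for 5 minutes to force contact.
3. Keep pellet and liquid untouched, because resuspension erases the signal.
4. Roll at 33 rpm to standardize agitation.
5. Track OD600 at the top for two hours to detect released cells. These settings are provisional, so confirm gradual control dispersal.
6. Compare curve areas across three independent runs, because a smaller area indicates greater resistance to dispersal.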